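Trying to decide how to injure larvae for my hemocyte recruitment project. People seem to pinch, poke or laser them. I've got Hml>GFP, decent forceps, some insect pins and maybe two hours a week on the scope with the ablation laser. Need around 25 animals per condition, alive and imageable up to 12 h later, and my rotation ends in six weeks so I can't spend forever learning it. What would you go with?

I'd pinch. It takes a few days to learn, needs no booking and leaves the cuticle intact, so there's no dark scab hiding your GFP cells.

Blot early L3s dry, chill briefly and pinch a fold of dorsal cuticle in one mid-abdominal segment with blunted forceps for about ten seconds. Return them to food, wounding 35 to 40 per condition to get 25. Start by imaging at 4, 8 and 12 h. Avoid the posterior hemocyte clusters and include mock handled controls, since handling dislodges sessile cells.

If pinching isn't consistent after a week, or you need a cuticle breach, use a shallow pin poke under mineral oil, then leave them in the oil on ice for ten minutes. Oil helps keep in the gut and fat body, which often burst out in saline. Save the laser for a few movies of early arrival, as two hours a week leaves little room for replicates.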